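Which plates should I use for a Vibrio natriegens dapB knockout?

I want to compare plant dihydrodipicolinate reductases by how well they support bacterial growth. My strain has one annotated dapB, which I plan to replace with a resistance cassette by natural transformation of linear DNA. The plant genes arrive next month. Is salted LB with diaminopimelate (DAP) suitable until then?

Put a constitutive dapB on a curable plasmid before touching the chromosomal gene. Your knockout would stop DAP synthesis, and supplementation apparently fails in V. natriegens, possibly at the uptake step, so you would probably recover nothing.

Leave the homology arms off the helper, delete on salted LB with selection, and verify by flanking PCR. Introduce each plant construct before curing the helper.

This extrapolates from limited evidence on earlier pathway steps. To check it, switch off a tightly regulated dapB in your mutant and titrate DAP with lysine, threonine and methionine present.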